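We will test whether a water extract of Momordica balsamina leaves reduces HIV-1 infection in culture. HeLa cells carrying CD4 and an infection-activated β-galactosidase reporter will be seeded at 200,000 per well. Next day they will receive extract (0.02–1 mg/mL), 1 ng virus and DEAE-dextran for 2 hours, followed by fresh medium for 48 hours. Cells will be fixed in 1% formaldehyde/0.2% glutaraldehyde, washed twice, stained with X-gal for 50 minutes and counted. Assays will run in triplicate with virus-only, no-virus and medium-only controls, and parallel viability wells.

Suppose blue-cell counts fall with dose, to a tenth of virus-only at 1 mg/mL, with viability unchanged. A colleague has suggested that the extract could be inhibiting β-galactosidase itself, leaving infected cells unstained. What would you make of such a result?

Let's put a treated well beside a virus-only well and ask what differs at staining. For the colleague's idea to work, enough inhibitor must remain to hide nine in ten infected cells. But we remove the extract at two hours, and the reporter is induced only after integration and Tat production, many hours later. An inhibitor would have to survive a medium change, two days of culture, fixation and two washes. It would also have to be very effective, because we count cells, and a partly inhibited cell is still blue. That is unlikely.

Next, we might assume that DEAE-dextran cancels because both wells receive it. It is a polycation, though, and acidic polysaccharides or tannins in the extract could bind it and weaken its boost to infection. To explain a tenfold fall, our infection would have to depend heavily on that boost and the extract would have to neutralise nearly all of it. Some contribution is plausible, but it is less likely to be the whole story. Cell loss would have to be massive, and unchanged viability argues against that.

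So we should read this as a real reduction in infection, about 90% at the top dose under these conditions, most likely at an early step such as attachment or entry. To satisfy the colleague, we can add extract to already infected cells for two hours, well after entry, then wash and stain, expecting unchanged counts. Before claiming a mechanism, we should also repeat a dose series without DEAE-dextran.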